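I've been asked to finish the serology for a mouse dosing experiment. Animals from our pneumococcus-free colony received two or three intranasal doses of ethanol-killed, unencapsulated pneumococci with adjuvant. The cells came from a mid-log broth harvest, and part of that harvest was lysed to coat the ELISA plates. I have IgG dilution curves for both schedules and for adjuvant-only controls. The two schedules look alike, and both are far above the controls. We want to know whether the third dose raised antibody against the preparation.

Matching groups on a broth lysate make me ask what these immune systems actually saw. The coating becomes a concern when antibodies come from live carriage. Colonizing pneumococci form biofilms with a different protein profile, so broth lysate can understate the response and flatten differences. With carriage sera, I would add lysate from a good biofilm former before trusting a null.

These mice received killed broth cells, which could neither colonize nor change their protein expression in the nose. The plates were coated from the very same harvest. There is no mismatch in growth state between the immunizing material and the test antigen, so the existing assay suits the question.

I'll go ahead with the curves I have. I'll subtract blanks, check that the dilutions extend beyond saturation, and assign endpoint titers with a common cutoff based on the adjuvant-only animals. Then I'll compare log titers and give the fold difference between schedules with its confidence interval. If that interval includes one, I'll report no detectable gain from the third dose and note how large a gain remains compatible with the data.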